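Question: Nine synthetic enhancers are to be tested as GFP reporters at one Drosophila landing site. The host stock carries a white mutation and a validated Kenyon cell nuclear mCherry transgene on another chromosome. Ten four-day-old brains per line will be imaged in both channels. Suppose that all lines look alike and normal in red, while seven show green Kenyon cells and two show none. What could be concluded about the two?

Model answer: The conclusion would be drawn from an absent signal, which is informative only if the cells that should produce it are present. When nothing establishes that, a line with lost or altered target cells can be mistaken for one with a silent enhancer. Positive sister lines don't resolve this, and an independent marker is needed.

Here the host already supplies one. The mCherry does not depend on the tested enhancer, and its normal pattern confirms the presence and identity of Kenyon cells in the very brains that lack GFP. An additional antibody stain is unnecessary.

The usual reading therefore holds. The two enhancers have no detectable activity in Kenyon cells at four days. Report seven of nine as active, and state that no GFP was detected in mCherry-positive Kenyon cells in the other two, giving brain counts.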